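A washout is meant to return drug-treated cells to an untreated state. With lung cancer cells that have survived the inhibitor alectinib, it can fall short. The drug's target stays suppressed the next day, possibly through retained drug, so a second compound that seems to work alone may have help.

Immunologists have a related difficulty with reporter cells made extra sensitive to certain sugars. These signal with no ligand added, probably on detecting sugars native to the culture. In each case, the label on the control well records what was pipetted and misses what the cells experience.

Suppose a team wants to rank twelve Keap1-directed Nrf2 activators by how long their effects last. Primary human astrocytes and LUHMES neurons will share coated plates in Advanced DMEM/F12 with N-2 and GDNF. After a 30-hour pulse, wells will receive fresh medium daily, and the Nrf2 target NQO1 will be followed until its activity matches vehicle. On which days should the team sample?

Timing a return to rest requires a control that is resting. If another source keeps the pathway engaged, treated and control samples may never separate. These vehicle wells correspond to the rinsed cancer cells, but, as with the sugar reporters, the stimulus would belong to the culture itself. Every feed would renew it, so waiting would not help. All twelve compounds could appear fleeting or inactive on any schedule.

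This neuronal medium can raise basal Nrf2 activity in human astrocytes by an unknown route that requires no neurons, GDNF or cAMP. The team should expect roughly no induction, and settle the basal medium before the calendar. That means comparing astrocytes alone in maintenance medium, the planned medium and Neurobasal/B-27, with vehicle or 10 nM CDDO-Me for 30 hours. They should take forward a base with near-maintenance background and preserved induction, confirm differentiation and induction in co-culture, and only then choose sampling days from a pilot decay curve.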